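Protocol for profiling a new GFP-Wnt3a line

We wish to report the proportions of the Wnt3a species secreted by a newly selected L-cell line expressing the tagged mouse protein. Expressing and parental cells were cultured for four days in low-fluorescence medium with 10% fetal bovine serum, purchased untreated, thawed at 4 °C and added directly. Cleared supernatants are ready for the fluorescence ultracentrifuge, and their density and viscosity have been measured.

The natural first choice is to run the media as collected, assign the usual peaks and integrate them, and that is appropriate here. Expectations change when serum has been inactivated at 56 °C, which impairs formation of the Wnt3a–afamin complex and leaves a weak 7 S peak with mostly high-molecular-weight material. Our serum went from a cold thaw into the medium, so no heating comparison or afamin rescue is needed.

1. We will load expressing and parental supernatants without concentrating them or adding detergent, since either can alter assembly, and run them at 42,000 rpm and 20 °C.
2. We will fit c(s) and apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η is viscosity, ρ is density, v̄ is partial specific volume, and w indicates water at 20 °C.
3. A 4.2 S peak found in both supernatants will be recorded as albumin-associated background.
4. Signal near 7.0 S will be assigned to the afamin complex, signal near 9.6 S to the probable trimer, and faster signal to larger assemblies. Monomer should be negligible.
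5. Each region will be reported as its fraction of total area. We anticipate a conspicuous afamin peak holding roughly a third of the signal, with about half spread across the high-molecular-weight region. Peak height would exaggerate the former.
6. We will confirm the 7 S assignment by checking that afamin immunodepletion shrinks it.
7. The assemblies are expected to be active and dissociable. We will compare reporter activity per background-subtracted GFP fluorescence with and without depletion, and look for a shift to about 6.0 S on co-culture with cells secreting the Frizzled8 cysteine-rich domain.

We will give no masses for the larger peaks, which move on dilution and may include serum components. The trimer label will remain provisional, because sedimentation alone does not establish it.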